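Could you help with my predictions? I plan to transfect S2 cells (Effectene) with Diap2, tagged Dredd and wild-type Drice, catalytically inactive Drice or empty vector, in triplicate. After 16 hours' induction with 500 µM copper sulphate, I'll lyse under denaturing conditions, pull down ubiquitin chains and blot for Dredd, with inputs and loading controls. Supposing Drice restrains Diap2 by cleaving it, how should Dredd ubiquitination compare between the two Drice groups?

Diap2 is the E3 ligase that attaches K63-linked ubiquitin chains to Dredd. Denaturing lysis stops deubiquitinases and separates binding partners, so the Dredd smear in your pulldown reports ubiquitin attached to Dredd itself. If cleavage restrains Diap2, only Drice with a working catalytic cysteine can reduce that smear by this route.

Could wild-type Drice lower the signal simply by killing the cells? That would require substantial apoptosis within your 16 hours, which is unlikely. Full-length Drice is made as a zymogen that needs activation by Dronc, and it is held in check by endogenous Diap1 and the Diap2 you are adding. Substantial loss of transfected cells would also show as less tagged Dredd in your inputs.

So expect less Dredd ubiquitination, relative to input Dredd, with wild-type Drice than with inactive Drice. The wild-type inputs should contain less full-length Diap2, possibly with a visible cleavage fragment. The inactive mutant should leave a strong smear, similar to empty vector, or somewhat stronger if it competes with endogenous Drice.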